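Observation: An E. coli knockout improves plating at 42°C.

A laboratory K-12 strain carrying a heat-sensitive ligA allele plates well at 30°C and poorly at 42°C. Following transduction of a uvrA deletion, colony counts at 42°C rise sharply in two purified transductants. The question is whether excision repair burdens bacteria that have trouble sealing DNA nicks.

Most people would repeat the transduction and count colonies again. However, every round favors cells with more working ligase, and a ligation defect can promote the mutations that provide it. Reproducible growth can therefore have little to do with uvrA.

Examine LigA before interpreting the counts. Grow both transductants, the ligA recipient and wild type at 30°C, shift to 42°C, and sample over time for an immunoblot with a loading control. Compare lanes at a point when the recipient's ligase has dwindled. Transductants that retain it cannot show how bacteria tolerate a shortage, so report only that their growth coincides with restored enzyme.

Next, sequence ligA, complement uvrA and move the deletion into fresh recipients, scoring many transductants promptly. Do this before declaring a suppressor, as the deletion might itself affect abundance. Also test uvrC, avoiding uvrD because it serves mismatch repair too.

Implicate excision repair only when ligase stays low and these tests agree. If heating inactivates the enzyme without removing it, the blot is uninformative and the genetic evidence must carry the conclusion.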